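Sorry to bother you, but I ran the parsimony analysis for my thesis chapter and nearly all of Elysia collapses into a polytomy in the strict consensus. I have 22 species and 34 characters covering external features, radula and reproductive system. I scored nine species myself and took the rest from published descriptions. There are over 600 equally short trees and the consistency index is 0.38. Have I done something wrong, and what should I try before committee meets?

Probably not. With 34 characters for 22 species, you have fewer than two per internal branch, so hundreds of equally short trees are unsurprising. A consistency index of 0.38 shows considerable homoplasy, which is plausible for Elysia morphology. A strict consensus is also unforgiving, as one or two unstable species can collapse an otherwise consistent tree.

Before the meeting, I'd try these in order:

- Look for wandering species. Those scored from incomplete descriptions are the likeliest. Run IterPCR in TNT or compare an Adams consensus, then prune the unstable species from the saved trees and recalculate the consensus. If structure appears, show both versions.
- Check the coding. Score your nine species from their published descriptions too, and see which characters disagree with your own observations. Redefine those, and make sure "not mentioned" is coded as unknown. Be wary of teeth called smooth from light microscopy, which can miss fine denticles, or from a single tooth, since one radula can carry both states. Try recoding those as unknown.
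- Confirm the search. Use about 1,000 random addition replicates with TBR, collapse unsupported branches and check that you haven't hit the tree storage limit. Repeatedly reaching the same length suggests the search is adequate.
- Try implied weighting. Values of k around 3, 6 and 12 will show which groups survive different penalties on homoplasy. Report them all, with Bremer and jackknife support for the equal-weights analysis. Avoid relying on a majority-rule consensus, because frequency among shortest trees isn't support.

If the polytomy remains, these characters can't resolve the group, which is a legitimate thesis result. The best next step is a molecular tree from the COI, 16S and H3 sequences available on GenBank for many Elysia species. You could map your characters onto it, or run a combined analysis if some species lack sequences.

If time is short, bring the strict and reduced consensus trees, the percentage of missing data per species and a list of available sequences. That gives your committee a diagnosis and a plan to discuss.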